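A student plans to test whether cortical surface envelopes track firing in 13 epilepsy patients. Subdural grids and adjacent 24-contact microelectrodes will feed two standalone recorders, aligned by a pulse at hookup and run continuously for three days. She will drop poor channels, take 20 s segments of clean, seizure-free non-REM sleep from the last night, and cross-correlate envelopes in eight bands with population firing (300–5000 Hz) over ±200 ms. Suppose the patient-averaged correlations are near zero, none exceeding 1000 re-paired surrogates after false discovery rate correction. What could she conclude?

The cross-correlation responds to shared fluctuations only if the two time bases agree to within about 200 ms. A pulse at hookup aligns the start, but each recorder then follows its own clock. Ordinary crystal clocks differ by roughly 10–50 parts per million. By the last night, about 60 hours later, that amounts to roughly 2–11 s, whereas just one part per million would use up the lag window. Nominally simultaneous segments would therefore pair different moments of sleep, and even strong coupling would resemble the re-paired surrogates, exactly as absent coupling would.

Weak microelectrode signals could also dilute the average. However, poor channels are dropped, and most patients would need to lack usable firing to erase the strong modulation expected from non-REM up and down states. Drift is much the likelier explanation.

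She could conclude nothing about whether envelopes track firing, because this design would probably give a null either way. She should use a shared clock or send regular pulses to both recorders throughout. Existing data might be rescued by matching shared artifacts or interictal discharges across the three days, fitting each patient's drift and resampling. Recovering the expected fall in firing during slow-wave down states would confirm alignment before she retests.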